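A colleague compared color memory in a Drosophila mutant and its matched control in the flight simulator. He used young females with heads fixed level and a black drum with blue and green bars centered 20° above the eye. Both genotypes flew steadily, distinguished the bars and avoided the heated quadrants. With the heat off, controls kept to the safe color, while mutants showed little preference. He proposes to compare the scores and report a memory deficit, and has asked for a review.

His reading is reasonable, and the comparison should go ahead. Weak memory on black can be a product of the layout when patterns fall at or below the eye's equator, whether because they are mounted low or because the head is pitched up. Discrimination and heat avoidance can look normal in that case. Here, however, the bars were at +20° and the heads were level, which is the recommended starting geometry for color. The controls also remembered in the same drum. There is no reason to move the bars or request a series of elevations.

He should calculate each fly's heat-off preference as (safe time − punished time)/total time and compare the genotypes directly, for example with a Mann-Whitney test. Each fly counts once. The report should show individual scores and give the size of the difference with its uncertainty, since significance in one group and its absence in the other would not establish a difference.

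If the direct comparison supports it, he can report that the mutant has impaired color memory in this assay.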